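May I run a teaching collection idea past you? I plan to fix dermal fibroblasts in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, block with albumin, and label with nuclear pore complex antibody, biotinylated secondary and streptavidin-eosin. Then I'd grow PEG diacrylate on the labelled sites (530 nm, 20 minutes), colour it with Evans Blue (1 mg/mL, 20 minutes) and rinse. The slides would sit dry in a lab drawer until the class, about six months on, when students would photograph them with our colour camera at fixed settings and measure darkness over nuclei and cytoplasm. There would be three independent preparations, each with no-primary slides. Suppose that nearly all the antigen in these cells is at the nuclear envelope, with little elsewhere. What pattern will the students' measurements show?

I'll start with where the colour should be on the first day. The antibodies put eosin at the nuclear pores, green light grows a thin polymer film there, and that film takes up Evans Blue. The envelope covers the top and bottom of a flattened fibroblast nucleus, so in an ordinary microscope I'd expect the whole nuclear area to look blue, perhaps with a stronger rim.

My first worry is that the dye is only soaked in, so it might fade or wander over six months. To move from nucleus to cytoplasm, though, this large, highly charged molecule needs a liquid path, and a dry slide offers essentially none. Evans Blue is also a fairly stable azo dye, and a drawer removes light, the main cause of fading. Erasing the pattern would take loss of most of the dye or movement over several micrometres. I'd expect only slight change unless the slides got damp.

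I also wonder about Evans Blue binding protein, particularly the albumin used for blocking. That, along with some streptavidin binding to endogenous mitochondrial biotin, could tint the cytoplasm. To hide the pattern, this background would have to rival the dye held in the polymer. The adsorbed albumin layer and spread cytoplasm are thin and have been rinsed, while the polymer amplifies a dense nuclear label, so I'd expect a modest tint. The no-primary slides will show its size, along with any darkness that nuclei have simply from being thicker.

I expect the students to measure clearly darker, blue nuclei against pale cytoplasm in all three preparations, much as on fresh slides. The no-primary slides should be faint, with far less nuclear contrast, and subtracting them should leave a strong nuclear signal and little in the cytoplasm. Individual pores won't be resolved. I'd go ahead, drying the slides thoroughly and keeping them in a closed box.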